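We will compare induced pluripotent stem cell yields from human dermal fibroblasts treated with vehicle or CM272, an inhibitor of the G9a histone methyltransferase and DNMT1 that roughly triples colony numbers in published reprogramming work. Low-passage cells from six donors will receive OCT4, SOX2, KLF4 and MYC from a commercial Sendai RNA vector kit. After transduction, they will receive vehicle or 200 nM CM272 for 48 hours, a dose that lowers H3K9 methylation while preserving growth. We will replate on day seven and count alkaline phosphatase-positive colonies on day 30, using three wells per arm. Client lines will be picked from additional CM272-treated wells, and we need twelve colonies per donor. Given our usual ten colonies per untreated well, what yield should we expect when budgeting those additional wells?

Tripling ten colonies gives thirty per well, so one extra well per donor looks ample. That assumes CM272 helps your cells without affecting delivery of the four factors. Toxicity is an unlikely obstacle, since your dose preserves growth. Nor should the short exposure rule out a benefit, because chromatin changes can outlast the drug. Donor variation will scatter yields, but comparing arms within donors handles that.

The vector needs more thought. Sendai is a cytoplasmic RNA virus that must keep copying and transcribing its genome to supply the factors. It has no chromatin for CM272 to open, but it remains exposed to the fibroblast's antiviral defences. G9a restrains interferon genes, and both G9a and DNMT1 help silence endogenous retroelements, whose transcripts can form double-stranded RNA. You would be loosening those restraints just as viral RNA is triggering the cell's sensors.

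A stronger interferon response would inhibit viral replication and translation, lowering factor levels during the early days when reprogramming depends on them. Secreted interferon would also reach neighbouring cells, and the antiviral state could persist after washout. Sendai's own interferon antagonists offer some protection, but may not be enough. Untransduced cells could therefore grow normally and show the expected fall in H3K9 methylation while transduced cultures reprogram poorly. Your client lines would all come from the arm carrying that risk, and you would not have counts until day 30.

I would budget for no enhancement and a possible fall below ten colonies per treated well. I am fairly confident that thirty is unsafe to assume, though much less sure that the drug will do net harm. As a planning allowance, use three colonies per well, meaning at least four additional wells per donor, and recognise that strong vector suppression could leave almost none. Before committing client material, run your vehicle comparison on one or two donors and let those counts set the final number. Keep untreated picking wells as a fallback too.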